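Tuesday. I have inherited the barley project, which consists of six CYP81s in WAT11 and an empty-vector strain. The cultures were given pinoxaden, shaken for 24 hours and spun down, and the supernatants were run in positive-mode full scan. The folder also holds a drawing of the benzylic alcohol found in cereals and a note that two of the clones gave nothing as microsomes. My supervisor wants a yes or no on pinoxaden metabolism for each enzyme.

What would actually be in those flasks after a day? The ester comes off first, which puts my starting ion at 317.186. Hydroxylating the aryl methyl gives 333.181, but that is a primary alcohol, and it can continue through the aldehyde at 331.165 to the acid at 347.160. I cannot rely on yeast reductases to hold it back. They only reverse the aldehyde step, while the acid keeps accumulating.

So 347.160 is my main bet, and an empty alcohol trace settles nothing. I will pull all four ions, zoom in for weak peaks, compare with the vector strain and get MS/MS on any hits.

The two microsome failures stay in, as they could well have made acid in living cells. Cultures have blind spots too, so any other clone with blank traces needs a microsome prep before I write "no". That holds even if it handles tralkoxydim, which I will use to check function.

For hits I will write "P450-dependent acid formation, supporting initial hydroxylation". I cannot tell from these files whether the P450 or the yeast finishes the job.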